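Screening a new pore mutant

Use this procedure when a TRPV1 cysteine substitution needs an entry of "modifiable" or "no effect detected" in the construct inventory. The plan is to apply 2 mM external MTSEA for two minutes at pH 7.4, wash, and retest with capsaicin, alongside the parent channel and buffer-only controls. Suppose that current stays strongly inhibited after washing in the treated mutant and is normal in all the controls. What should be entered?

1. Identify what the entry claims. Concentration dependence matters when you predict a rate or use a pH shift to identify the reacting species. At one pore cysteine in closed TRPV1, for example, cutting charged MTSEA tenfold or more by raising pH slows modification only about twofold. Such work calls for a dilution at fixed pH. The inventory asks only whether modification occurs, and that answer is the same under any rate law.

2. Divide the current after washing by the current before treatment. Reversible block disappears with the reagent, so a lasting deficit points to covalent attachment.

3. Compare that ratio with the buffer-only control. Normal current there excludes rundown as the source of the loss.

4. Compare it with the treated parent channel. Normal current there ties the effect to the introduced cysteine.

5. Record the concentration, duration and pH, so that others can repeat the exposure. All the controls support the ordinary reading, and no concentration series is needed. Enter the construct as "modifiable".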